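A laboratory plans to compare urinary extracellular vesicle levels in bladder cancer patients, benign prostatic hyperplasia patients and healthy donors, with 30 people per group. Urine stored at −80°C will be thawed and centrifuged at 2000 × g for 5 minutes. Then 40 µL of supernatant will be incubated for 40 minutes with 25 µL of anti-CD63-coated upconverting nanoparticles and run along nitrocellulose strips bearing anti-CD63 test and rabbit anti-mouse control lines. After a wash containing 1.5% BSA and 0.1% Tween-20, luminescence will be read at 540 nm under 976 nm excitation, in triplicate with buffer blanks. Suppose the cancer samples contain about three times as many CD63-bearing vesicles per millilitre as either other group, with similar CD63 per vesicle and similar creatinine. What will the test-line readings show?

Your test line needs something to bridge an anti-CD63 nanoparticle and the anti-CD63 on the membrane. Vesicles do that well because they carry multiple copies of CD63. Soluble urine components could cause some nonspecific sticking, which buffer blanks wouldn't reveal, but to conceal a threefold difference they would have to supply most of the signal. That seems unlikely after a BSA and Tween wash, and monomeric CD63 fragments would bridge poorly. Urine autofluorescence is also negligible with 976 nm excitation. Running vesicle-depleted urine would give you the actual background.

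Freezing can precipitate salts and uromodulin, taking some vesicles into the pellet. That may lower recovery and add scatter, but it would have to remove about two-thirds more of the cancer vesicles, relative to the other groups, to erase the difference. With identical handling and similar urine concentration, there is little reason to expect that.

Very high vesicle numbers could also saturate the particles or the line. In unconcentrated urine, some compression is more plausible than a reversal, and diluting a few high samples would show where you are on the curve.

You should see clearly higher test-line luminescence in the cancer group, with the hyperplasia and healthy groups lower and similar to each other, and control lines present throughout. The background-subtracted signal should approach threefold higher within the linear range, or somewhat less if the response is flattening. Individual values may overlap, but the group difference should reflect the greater abundance of CD63-bearing vesicles.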